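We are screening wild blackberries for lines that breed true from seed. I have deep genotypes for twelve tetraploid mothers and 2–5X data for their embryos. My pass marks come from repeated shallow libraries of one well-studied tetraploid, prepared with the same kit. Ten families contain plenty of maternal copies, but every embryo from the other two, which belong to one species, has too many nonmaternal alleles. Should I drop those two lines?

The failures cover two whole families of one species, and your pass marks came from a different plant. Certain genotypes disagree with their own DNA in shallow libraries enough to imitate a pollen parent, even with identical ploidy, depth and chemistry. Keep both lines unclassified until you know their baselines. Steps 1 and 3 matter most.

1. Run one to three libraries of every mother's DNA alongside embryos at 2–5X, including known clonal embryos and sexual controls. Subsampled deep reads cannot substitute, because they lack variation between libraries.

2. Retain confident biallelic SNPs supported by at least 10–12 reads, and thin them to one per kilobase. Calculate 100 × matching sites / compared sites separately for maternal homozygous and heterozygous positions, with at least 50 of each.

3. Plot the replicates by mother. Pool those that agree and model any low group separately. Embryos scoring like their own mother's replicates give no evidence of foreign alleles.

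4. Obtain both cutoffs by fifth-percentile quantile regression on the replicates and known clones, testing coverage and control type as predictors.

5. Where a group lacks known clones, lower its heterozygous cutoff by the fifth percentile of ordinary replicates minus that of known clones.

6. Combine the scores. Two passes suggest a clone, although a selfed unreduced egg can also pass. A heterozygous failure alone suggests selfing, and two failures suggest outcrossing. A homozygous failure alone suggests an outcrossed unreduced egg or a genetically similar father.

7. Check these two families and any borderline calls against flow cytometric embryo-to-endosperm ratios, preferably from the same picking. Each cutoff rejects about 5% of true clones by design, and unusual families may hide clones even after adjustment.

The evidence for this effect is thin and comes from apple, and its cause is unknown. Your replicates will show whether these blackberries have it.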